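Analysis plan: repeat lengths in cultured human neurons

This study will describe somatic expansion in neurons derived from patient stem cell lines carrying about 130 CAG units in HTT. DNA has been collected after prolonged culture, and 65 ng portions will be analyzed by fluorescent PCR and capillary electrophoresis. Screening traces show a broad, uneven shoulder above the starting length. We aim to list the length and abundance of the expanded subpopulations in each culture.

Every culture will receive at least three to five independent PCRs, run separately. Expanded peaks can change position and height between reactions despite roughly 10,000 input genomes, possibly because few templates amplify. Because the evidence is sparse and comes from mice, we will first measure this variation with about eight reactions on a few samples.

We will fit Gaussians to area-normalized traces and match peaks across reactions, reporting mean position, height and area, standard deviations, and detection counts. Inconsistent peaks will be flagged. Where few persist, we will report the averaged distribution and expanded fraction.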